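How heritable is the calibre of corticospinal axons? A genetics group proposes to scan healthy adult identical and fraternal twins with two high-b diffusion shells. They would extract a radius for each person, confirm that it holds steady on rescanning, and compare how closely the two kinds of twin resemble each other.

Two shells supply two radii. For cylinders, zeroth- and second-order harmonic norms share the decay exp(−bD⊥), with D⊥ proportional to r⁴, so spherical-mean and spherical-variance radii should coincide. In healthy corticospinal tracts they differ systematically, despite each repeating. Isotropic somas drop out of order two, yet simulated astrocytes and oligodendrocytes raise both radii, so neither is assuredly axonal.

Therefore, average each norm within coherent segments, solve for both radii, and test their paired difference. If it outlasts synthetic-cylinder and diffusivity checks, estimate heritability for each as an effective MR radius, leaving the cause open.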